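Does a signal in the right place identify a molecule? In macrophage-like cells infected with mycobacteria, the protein gasdermin D can yield two fragments of almost equal size. Only one matches the form that punctures membranes, so measuring them as a single band exaggerates activation.

A drug separating from solution can likewise show a Raman band exactly where the melted drug does, and be declared amorphous. Yet an unfamiliar crystal form can have that band too. In both cases, two things share a position and the expected one gets all the credit.

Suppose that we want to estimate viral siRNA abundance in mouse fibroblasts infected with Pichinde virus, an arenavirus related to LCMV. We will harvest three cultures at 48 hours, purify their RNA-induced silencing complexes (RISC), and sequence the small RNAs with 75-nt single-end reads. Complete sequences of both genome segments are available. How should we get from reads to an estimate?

Any estimate needs a rule for recognising siRNAs, and length is only one coordinate. Everything of that length will be counted. A 21–23-nt window could therefore conceal a second species, as the protein band does, and overstate Dicer's output.

LCMV supplies a candidate. Its segment ends yield abundant, apparently Dicer-independent RNAs with a non-templated 5′ G. They peak at 20 nt, extend into the siRNA window and survive RISC purification. For Pichinde virus this is only a suspicion, so inspect before filtering.

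Align 18–32-nt reads locally to host and virus together, requiring 16 matched bases and counting multimappers once. Allow up to three soft-clipped bases, meaning unmatched bases at the read ends, and include them in the length. Rank the viral sequences by abundance, noting position, strand and extra bases. If terminal reads with an added G stand out, tally them separately. Retain the other terminal reads, since likely siRNAs concentrate there in LCMV. Report 21–23-nt reads per million host miRNA reads, with and without the flagged class.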